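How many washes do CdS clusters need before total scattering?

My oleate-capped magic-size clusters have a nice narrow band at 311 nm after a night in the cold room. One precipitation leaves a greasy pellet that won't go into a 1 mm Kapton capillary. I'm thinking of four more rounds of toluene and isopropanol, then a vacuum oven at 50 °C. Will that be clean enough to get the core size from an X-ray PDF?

It may look clean and still give the wrong size. The workup itself can convert some oleate clusters to regular quantum dots, which stretch the PDF to longer distances. I'd make a fresh batch, using phenylacetic acid for the cadmium precursor and retuning the heating so that it ends before dots nucleate. Those clusters tend to tolerate purification, though the support is qualitative and other groups have had mixed outcomes.

So test a little first. Run UV-vis on the crude material, each washed pellet and the dried solid. The band should remain at 311 nm, around 10 nm wide, with nothing growing in at longer wavelengths. Wash only as often as it takes to remove free ligand.

Also, skip the oven. At 50 °C, even a dry sample can turn into the 322 nm isomer. Pump it dry quickly without heating, keep it cool through storage and scattering, and measure soon. Afterward, take another spectrum and inspect the PDF. If sharp peaks carry on past 10–20 Å, suspect dots before quoting a size.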